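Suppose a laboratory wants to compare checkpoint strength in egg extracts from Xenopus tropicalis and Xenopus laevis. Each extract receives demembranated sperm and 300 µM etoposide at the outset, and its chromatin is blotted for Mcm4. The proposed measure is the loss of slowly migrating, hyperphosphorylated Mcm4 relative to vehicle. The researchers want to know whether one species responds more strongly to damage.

Consider what produces the band. Cdc7 adds phosphate at an effective rate k, and protein phosphatase 1 (PP1) removes it at rate p. In a simplified steady state, the phosphorylated fraction is k / (k + p). The checkpoint raises p, but little changes while k remains much larger.

Etoposide at the outset also lowers k. It traps topoisomerase II on decondensing chromatin, yielding small nuclei with less Cdc7, independently of the checkpoint. A large fall thus probably requires both changes, and an apparent species difference could reflect nuclear assembly. The procedure follows from this.

1. To preserve k, add etoposide or vehicle only after seeing nuclei form. Allow about 30 minutes at 23 °C for laevis, and time each extract individually, since replication soon begins.
2. To detect the side effect, compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, sampling 40, 60 and 90 minutes after sperm.
3. To track both rates' sources, blot Cdc7, PP1, topoisomerase II and Mcm4, and measure nuclei. Delay should bring normal size, more Cdc7 and less trapping. Verify checkpoint activation separately.
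4. To quantify hyperphosphorylation, bisect the Mcm4 band horizontally and calculate 100 × upper signal / total signal.
5. Because caffeine lowers p without repairing k, Mcm4 can recover while Cdc7 remains scarce. Report these as distinct effects.
6. To lower k deliberately, titrate PHA-767491 to partial inhibition, roughly 0.75 µM, and activate the checkpoint with 100 µM aphidicolin. Expect almost complete, caffeine-reversible loss.
7. To isolate p, block Cdc7 with 50 µM PHA-767491 at 60 minutes and follow three minutes of decay, which etoposide should accelerate markedly. Inhibitor-2 at 1.2 µM tests PP1 dependence, restoring the shift but not replication.

Evidence across laboratories is mixed, and assembly's role in Cdc7 loss is inferred, so perform these checks in both species. If either has limiting Cdc7, its checkpoint alone might reduce the shift.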